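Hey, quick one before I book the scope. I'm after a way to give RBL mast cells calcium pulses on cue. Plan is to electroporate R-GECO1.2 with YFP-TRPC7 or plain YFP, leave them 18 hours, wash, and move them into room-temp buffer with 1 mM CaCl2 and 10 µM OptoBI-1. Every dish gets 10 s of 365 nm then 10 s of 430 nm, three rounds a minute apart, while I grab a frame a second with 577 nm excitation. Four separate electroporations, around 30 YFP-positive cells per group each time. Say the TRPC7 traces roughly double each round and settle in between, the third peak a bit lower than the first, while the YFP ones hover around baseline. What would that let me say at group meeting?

I'm thinking about what OptoBI-1 needs in its usual setting, transfected HEK cells: a responsive channel at the surface, little native response, and calcium clearance between pulses. UV produces the active cis form and blue light switches it back. Do RBL cells offer the same conditions?

They have their own calcium channels and strong store-operated entry, so I wonder whether the drug or UV could trigger them without TRPC7. To explain the result, though, that would have to double the signal in the YFP cells too. Those get the same electroporation, drug and light, and stay flat, so any native response is too small to matter.

I also need the indicator to report faithfully. R-GECO sensors can brighten under violet or blue light without a calcium change, but the controls would show that as well, and 577 nm barely excites YFP. The return to baseline shows that clearance keeps up at room temperature. A slightly smaller third peak could reflect desensitisation or bleaching, and I wouldn't assign it a cause.

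I'd book the scope. With those traces, you could say that, in OptoBI-1, RBL cells expressing YFP-TRPC7 give reversible, light-triggered calcium pulses over three rounds, across four electroporations, while YFP controls do not. Describe the size as roughly twofold in R-GECO fluorescence, which needn't mean twofold in calcium, and mention the modest decline by the third pulse. That is calcium on cue.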